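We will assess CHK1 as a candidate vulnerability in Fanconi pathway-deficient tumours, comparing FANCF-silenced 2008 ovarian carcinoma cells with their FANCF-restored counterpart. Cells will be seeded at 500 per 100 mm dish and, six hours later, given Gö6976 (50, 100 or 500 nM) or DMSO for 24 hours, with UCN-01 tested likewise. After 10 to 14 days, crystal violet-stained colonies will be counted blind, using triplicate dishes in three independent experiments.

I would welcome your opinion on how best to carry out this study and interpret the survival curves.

Your comparison has a sound rationale, since cells lacking Fanconi function handle stalled forks poorly and should depend more on CHK1. Both drugs also inhibit PKC alpha and beta at these doses, so their agreement does not establish the target. To explain selective killing, however, PKC dependence would have to change with FANCF restoration. There is much less reason to expect that, and PKC inhibition will more probably affect both lines similarly.

Handling could matter because cells trypsinised six hours earlier may be loosely attached, and kinase inhibitors can alter adhesion, so washout might remove living cells. These epithelial cells should be attached by then, and losses would have to differ between lines to create selectivity. Checking the dishes before dosing and after gentle washing is enough. DMSO matched at 0.1% or less should be harmless, and any selection antibiotic should be omitted during the assay so that only one variable separates the lines.

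I would run the study as planned, ideally with an empty-vector partner, after confirming that FANCF restores FANCD2 monoubiquitination and mitomycin C resistance. Authenticate the pair, since some 2008 stocks match the cervical line ME-180, which would affect the tissue label but not the comparison. Count colonies of at least 50 cells and normalise each line to its own DMSO plating efficiency. Plot survival logarithmically and compare the dose responses directly, as three doses will not define a precise IC50.

I expect the deficient line to show lower survival, with the gap clearest where the restored line is still largely spared. Read that as Fanconi-dependent drug sensitivity, most likely through CHK1. Reproducing it with partial CHK1 knockdown or a more selective inhibitor would secure the attribution, and a second corrected pair would show whether it generalises. If the curves overlap, confirm checkpoint abrogation before rejecting the idea.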